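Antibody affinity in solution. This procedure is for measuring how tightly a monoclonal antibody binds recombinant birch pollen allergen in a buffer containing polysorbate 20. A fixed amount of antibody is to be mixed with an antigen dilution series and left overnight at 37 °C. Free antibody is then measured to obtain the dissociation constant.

1. Melt one antigen batch in assay buffer with and without polysorbate, in one run, because published values may not transfer. One scaffolded ancestral SARS-CoV-2 receptor-binding domain, reported to melt near 49 °C, melts near 37 °C in 0.75% CHAPS, though not necessarily because of CHAPS. Its nanoparticles need 22–27 °C or refrigeration.
2. Compare your curves, since detergent effects vary between labs, even in direction.
3. Incubate below the start of the transition with polysorbate, because unfolded antigen distorts affinity. Keep 37 °C only if it lies clearly below that point.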